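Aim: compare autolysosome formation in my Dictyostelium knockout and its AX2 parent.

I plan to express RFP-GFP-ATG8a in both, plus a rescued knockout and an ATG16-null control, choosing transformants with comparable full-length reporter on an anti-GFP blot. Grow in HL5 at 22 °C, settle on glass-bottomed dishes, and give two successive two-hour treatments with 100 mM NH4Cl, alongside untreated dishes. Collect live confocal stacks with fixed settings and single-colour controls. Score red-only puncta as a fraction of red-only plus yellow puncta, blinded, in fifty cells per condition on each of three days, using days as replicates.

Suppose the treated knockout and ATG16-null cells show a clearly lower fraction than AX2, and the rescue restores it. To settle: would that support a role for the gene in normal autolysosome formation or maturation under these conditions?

A red-only punctum appears when the reporter reaches a compartment where GFP is quenched or destroyed while RFP survives. My first worry is therefore the ammonium chloride, since neutralizing lysosomes could keep GFP fluorescent and turn autolysosomes yellow.

In Dictyostelium, however, lysosomes are exceptionally acidic and digestion is rapid, so delivered reporter can lose both signals before it is seen. Ammonium chloride in acidic HL5 should partly raise lysosomal pH and slow digestion, allowing RFP to persist while the more sensitive GFP remains dim. Two treatments at 100 mM therefore make sense for revealing these compartments. The proposed outcome also tests this worry, because complete neutralization should erode the red-only signal in AX2 too, leaving little separation from the ATG16-null control.

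Next I consider reporter that never reaches a lysosome. Overexpressed ATG8a can lodge in aggregates, particularly in autophagy mutants, adding yellow puncta and lowering the fraction. Comparable full-length reporter makes unequal expression an unlikely cause, and rescue ties the difference to the gene. Aggregates or stalled structures could reflect an early autophagy defect, as in the ATG16-null cells, but that would still impair normal autolysosome formation. They would undermine a specific claim about fusion, which is not being made.

Could the reporter arrive normally but stay yellow because knockout lysosomes acidify poorly or tolerate the weak base less well? That is possible, but it falls within maturation under these conditions, and the untreated dishes provide context. At the imaging step, live cells preserve the pH differences that fixation would erase, while fixed settings and single-colour controls address unequal detection and bleed-through.

I would go ahead as planned and take that result as support for a role in normal autolysosome formation or maturation under these conditions. I am reasonably confident that the risk of a treatment artefact explaining the whole pattern is low, although the result would not identify which step requires the gene or show that it acts directly.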